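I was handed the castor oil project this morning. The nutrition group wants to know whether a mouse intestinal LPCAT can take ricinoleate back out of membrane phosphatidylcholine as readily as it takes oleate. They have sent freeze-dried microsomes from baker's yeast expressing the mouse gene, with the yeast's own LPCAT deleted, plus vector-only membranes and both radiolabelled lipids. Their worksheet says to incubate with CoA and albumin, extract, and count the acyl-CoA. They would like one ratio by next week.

The gene is from a mouse, but the membranes are from yeast, so I am getting yeast thioesterases too. Those clear ricinoleoyl-CoA about fivefold faster than oleoyl-CoA, and albumin only really guards the oleoyl ester. With plant LPCATs, almost all the ricinoleate removed turns into free acid, cold acyl-CoA trap or not. I don't know this enzyme's preference, but the worksheet could give me a ratio near zero whatever it is.

First I will put each CoA ester with the vector-only membranes, at my assay's albumin level, and see how much survives.

For the assay, I will deliver 9 nmol of labelled phosphatidylcholine, half of each kind, to about 40 µg of microsomal protein. Then I will add 200 nmol CoA, 1 mg BSA and 10 nmol cold oleoyl-CoA in 100 µl of pH 7.2 phosphate buffer and allow an hour at 30 °C.

I need to rule out plain phospholipase cleavage, which would give the same free acid. Vector-only tubes will supply the background, and another set will get DTNB to mop up CoA. It has to exceed all free thiols, including those 200 nmol. A tube without CoA won't settle it, because the cold ester releases CoA as it breaks down.

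After extracting with acetic acid and chloroform/methanol, I must throw nothing away. The bottom layer goes onto TLC so I can count ricinoleic and oleic acids separately. The top layer and albumin clot, where most of the acyl-CoA sits, get three chloroform washes. I will then saponify, acidify, extract, separate and count them.

For each chain, my number is (acyl-CoA dpm + free acid dpm − vector-only dpm) / specific radioactivity. If DTNB knocks both products down to traces, I will send the ratio of those totals. If free acid keeps appearing, I cannot call that portion transfer to CoA.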